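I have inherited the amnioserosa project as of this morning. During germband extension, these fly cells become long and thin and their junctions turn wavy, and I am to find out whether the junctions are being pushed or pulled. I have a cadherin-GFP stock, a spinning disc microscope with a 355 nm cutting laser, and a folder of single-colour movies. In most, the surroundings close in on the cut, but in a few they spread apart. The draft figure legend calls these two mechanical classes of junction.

Most people would start by cutting more junctions in the GFP channel and counting every opening as tension. But in cells this flat and overlapping, nuclei reach under junctions, and hitting one is associated with outward movement. I could invent a tensed class and understate compression. The old outward cases must stay labelled unexplained and possibly artefactual.

So my first job is to cross in histone-RFP, since a membrane marker cannot show nuclear damage directly. Pilot cuts will tell me how far damage spreads, which sets my clearance. Just before each shot, I will take a stack down through the nuclei and pick a site with none beneath it, the neighbours' included. Afterwards I will image again, have hits scored blind to direction, and report them separately.

For particle image velocimetry, I will start with 3 µm projections from one second before and five seconds after cutting, using 3 µm interrogation and 6 µm search windows and dropping the smallest tenth of vectors. For vector v at position p and a cut at c, cos θ = v·(c−p)/(|v||c−p|), and angles under 90° are inward. Each embryo gets speeds and an inward fraction. Over that interval, uncut tissue should barely move and a known tensed tissue should recoil outward.

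The nuclear link is only a correlation, with no established mechanism, so I will deliberately cut over and away from nuclei and tabulate direction against hits. I will consider local tension only if opening persists with nuclei spared.

Inward movement needs care too. Cut cells can lose their microtubules within a minute, so neighbours may be pushing into unsupported cells, and five seconds does not exclude leakage or wound contraction. Before claiming compression, I will compare straight, curved and tricellular junctions and look for bulging in live cross sections.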